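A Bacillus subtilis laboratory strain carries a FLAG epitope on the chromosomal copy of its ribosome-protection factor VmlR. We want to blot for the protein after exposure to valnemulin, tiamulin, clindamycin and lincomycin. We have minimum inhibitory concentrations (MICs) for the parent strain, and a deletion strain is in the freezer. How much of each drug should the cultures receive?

Start from what sets an MIC. Without the factor, growth stops at concentration K. The native factor raises this to P, and the tagged factor to T. Total protection therefore splits into two terms:

P/K = (P/T) × (T/K).

P/T is the loss from tagging, and T/K is the protection retained. Both depend on how protein, ribosome and drug interact, so nothing forces analogues to share them. Loss can be absent for one and eightfold for its relative, though how often is unknown.

It follows that all three MICs must be measured together for all four drugs. Use twofold dilutions from K to 2P, believing a one-step difference only if it repeats.

An induction reporter needs a working factor, so require T/K clearly above one throughout, even if P/T also exceeds one. Redesign if T approaches K or you need native activity.

Finally, a dose of P/4 equals 2T when loss is eightfold, which stops growth. Hence choose fractions of T, checking each series by growth curve and blot. Mutants of this strain inherit the tag, so their reference is also T.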